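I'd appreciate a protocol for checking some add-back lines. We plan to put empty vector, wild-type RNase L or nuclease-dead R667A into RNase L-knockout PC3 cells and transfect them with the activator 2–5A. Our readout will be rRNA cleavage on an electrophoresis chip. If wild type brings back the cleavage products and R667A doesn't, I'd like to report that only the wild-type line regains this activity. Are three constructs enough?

The first thing most people would try is exactly that comparison, and here it is the right one.

A larger panel matters when a dead mutant's failure is used to argue that some downstream behavior requires catalysis. R667A fails to restore suppression of migration, for instance, while the apparently inactive Y312A restores it. Isolated as that example is, it justifies extra mutants and a domain deletion for such questions. Your readout is the cleavage itself, and your claim is simply about which line can perform it. You can proceed as usual.

1. Confirm by immunoblot that the knockout has no RNase L, and that wild type and R667A are expressed at similar levels.

2. Plate the three lines at equal density. Include parental PC3 cells to show that the stimulation works.

3. Transfect each with the same dose of 2–5A, chosen to give clear cleavage in the parental cells. Give a matching well of each line transfection reagent alone.

4. Harvest all wells together a few hours later, and extract total RNA under RNase-free conditions.

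5. Run equal amounts on the chip. Look for the discrete cleavage products seen in stimulated parental cells. Mock-treated samples should have intact 28S and 18S peaks, and a smear in those samples means you should repeat the preparation.

6. For each sample, divide the signal in the cleavage products by the combined signal in the products and intact rRNA. Compare this fraction with the matching mock well and the stimulated vector line.

7. Repeat with independent cultures on three separate days.

If stimulation produces the fragments with wild type while R667A looks like vector, report that wild type restores rRNA cleavage and R667A gives none detectable. Go ahead with your three constructs.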